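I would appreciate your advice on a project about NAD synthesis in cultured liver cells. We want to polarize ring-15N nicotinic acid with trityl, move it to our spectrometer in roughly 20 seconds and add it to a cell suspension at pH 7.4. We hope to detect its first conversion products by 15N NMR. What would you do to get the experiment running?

First find out which transfer pH delivers the most signal, without any cells. The related compound nicotinamide gives no ring signal after neutral transfer in one DNP setup, even using D2O or a transfer magnet, yet stays polarized at pH 12–13. That result is not uniform across labs. Nicotinic acid also has an exposed ring nitrogen, but a benefit from base has not been shown for it, so your own comparison must decide.

1. Make one batch of the trityl formulation and divide it into matched samples of about 50 mg.

2. Dissolve one in 4 mL of pH 13 medium containing 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH. Your substrate consumes some base, so check beforehand that the mixture reaches pH 12–13 and adjust the NaOH if needed.

3. Dissolve another in medium that finishes at pH 7.4. Hold the EDTA, volume, route and delay constant, since differences in these could pass for a pH effect.

4. Neutralize the basic sample at the magnet, because your cells cannot tolerate it as it is. About 10 μL of concentrated HCl per 500 μL is the starting dose, which you should tune on unpolarized solution to avoid overshooting. Shake hard for about 4 seconds and acquire straight away. Nicotinamide loses around four fifths of its polarization at this step, so allow for a heavy cost with your compound too.

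5. Record both samples with the same settings, measure their final pH and compare the ring integrals. Repeat the pair if material allows.

6. Judge the signal against what you need. Any products formed within the polarization lifetime will give much smaller peaks than the substrate.

If the neutral route is usable and matches or beats the other, take it into the cell experiments. If base clearly wins after neutralization and leaves room to detect products, transfer in base and neutralize just before adding the substrate to the cells.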